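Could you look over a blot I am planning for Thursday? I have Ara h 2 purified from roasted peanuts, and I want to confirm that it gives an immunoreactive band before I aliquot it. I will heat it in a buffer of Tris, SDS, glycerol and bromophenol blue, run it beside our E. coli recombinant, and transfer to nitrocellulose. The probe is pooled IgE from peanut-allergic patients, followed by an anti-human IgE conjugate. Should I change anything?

A band on a Western blot depends on whether the particular antibody recognizes the protein as it was prepared for the gel. The same lane can therefore be blank with one probe and strong with another.

For Ara h 2 purified from roasted peanuts, the troublesome probe is monoclonal 1C4. It misses the natural protein unless the sample is reduced, although it detects tagged recombinants either way. If you were using 1C4, you would need DTT in that buffer, however good your control looked.

Your probe is pooled patient IgE, which detects the non-reduced natural protein strongly. The protein also runs at the expected size and reaches the membrane without reductant, so your buffer suits the job.

Heat both samples as you describe, run them with a size marker, and transfer. Incubate with the IgE pool and then the conjugate, and judge the preparation by the signal in its own lane. Go ahead on Thursday with the plan unchanged.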